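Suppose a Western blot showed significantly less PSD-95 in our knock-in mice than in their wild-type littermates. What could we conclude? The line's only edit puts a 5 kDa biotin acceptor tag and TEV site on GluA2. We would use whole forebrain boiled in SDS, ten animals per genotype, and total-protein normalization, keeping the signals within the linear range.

Best answer: With a tagged line, it is worth asking whether the blot compares two different forms of its target, since they may give unequal signals per molecule. Tagged GluA2 itself smears and can look significantly depleted at normal abundance, which is why it should be compared after cleavage.

For that to happen, the tag has to be on the protein being quantified. Your PSD-95 is untagged in both genotypes, and boiling in SDS separates it from its binding partners before it enters the gel.

You could therefore read the result in the usual way, as evidence of less PSD-95 in knock-in forebrain, although it wouldn't tell you why. Keep your preparation as planned, and report the normalized ratio with a confidence interval across animals.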